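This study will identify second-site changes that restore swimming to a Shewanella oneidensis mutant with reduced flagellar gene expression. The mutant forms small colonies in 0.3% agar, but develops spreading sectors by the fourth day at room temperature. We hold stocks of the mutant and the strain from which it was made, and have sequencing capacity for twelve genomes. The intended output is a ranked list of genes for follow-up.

Sampling will include wild type selected on the same plates' recipe and schedule, because normal swimmers can also adapt to soft agar. Without it, a general spreading mutation found in every sector could wrongly rank first. Temperature, lighting, edge picking and purification will also match. We will sequence six independent mutant sectors, four independent wild-type edge isolates and both unselected parents.

Variants, including large deletions, will be scored against the appropriate parent. Any gene altered in both backgrounds will be labeled a probable assay adaptation, regardless of frequency. Changes confined to the mutant will be pooled by operon and pathway. The highest rank will go to pathways where independent lesions should restore flagellar expression.

Four controls will miss a gene mutated in half of wild-type lineages one time in sixteen, so doubtful genes will be sequenced in additional edge isolates.

How much assay adaptation matters in this strain is uncertain. Rankings will remain provisional until we have measured flagellin and scored early spreading in the unselected mutant rebuilt with candidate and shared alleles, alone and combined.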